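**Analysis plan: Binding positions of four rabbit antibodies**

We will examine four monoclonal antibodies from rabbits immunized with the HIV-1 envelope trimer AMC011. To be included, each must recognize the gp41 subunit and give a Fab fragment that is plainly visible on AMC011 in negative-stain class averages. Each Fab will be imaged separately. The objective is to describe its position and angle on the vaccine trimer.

The customary analysis uses only the vaccine trimer, which falls short when serum maps are used to declare a site untargeted. With sera from AMC011-immunized rabbits, that trimer misses gp41 responses that the related AMC009 trimer detects in some animals. A survey of those sera would therefore require both.

Here, the inclusion rule ensures that every antibody is already visible on AMC011. Each conclusion will describe an observed complex, and none will concern responses that an animal lacks. Imaging on AMC009 could not change where these Fabs sit on the vaccine trimer.

We will incubate each Fab in molar excess with AMC011, prepare stained grids, and select Fab-bound particles by two-dimensional and three-dimensional classification. We will fit a trimer model and a Fab model into each reconstruction, then report the approximate footprint and the angle relative to the trimer's threefold axis. The four maps will be aligned in a common orientation for comparison. All data will be collected with AMC011 as the sole probe.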